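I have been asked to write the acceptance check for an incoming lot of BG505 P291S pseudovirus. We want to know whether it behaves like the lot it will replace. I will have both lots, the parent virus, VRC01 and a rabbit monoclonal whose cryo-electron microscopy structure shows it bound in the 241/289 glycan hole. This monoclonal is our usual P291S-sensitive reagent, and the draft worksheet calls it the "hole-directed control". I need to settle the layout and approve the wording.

I should first ask what the words "hole-directed" rest on. They would be unsafe if someone had inferred them from failure against P291S, because some guinea pig antibodies against the neighboring C3/V4 region fail against that mutant too. For an unmapped antibody, I would want separate 241, 289 and 465 knock-ins alongside C3/V4 mutants before naming a site.

This antibody, however, has a structure that places it in the hole. Its label owes nothing to the mutant. I am using a known antibody to check a reagent, so the ordinary comparison will do.

1. I will titrate the infectivity of the parent and both P291S lots, then dilute them to comparable inputs within the assay's working range.

2. I will prepare one dilution series of the rabbit monoclonal and one of VRC01, and test each in duplicate against all three stocks on the same day. Each plate will include virus-only and cell-only wells.

3. After subtracting the cell-only background, I will calculate percent neutralization as 100 × (1 − antibody-well signal / virus-only signal) and fit the curves. Where a curve never reaches 50%, I will record its IC50 as above the highest concentration tested.

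4. I will check that VRC01 has similar potency against all three stocks. A marked shift would send me back to examine that stock before using it.

5. I will check that the rabbit monoclonal neutralizes the parent within its usual range and loses activity against the new lot as it does against the old. This is the deciding comparison, since VRC01 alone would not reveal a tube of parent virus mislabeled as the mutant.

More mapping mutants would contribute nothing to this decision. I will approve "hole-directed control" as written and release the lot if both antibodies behave as expected.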